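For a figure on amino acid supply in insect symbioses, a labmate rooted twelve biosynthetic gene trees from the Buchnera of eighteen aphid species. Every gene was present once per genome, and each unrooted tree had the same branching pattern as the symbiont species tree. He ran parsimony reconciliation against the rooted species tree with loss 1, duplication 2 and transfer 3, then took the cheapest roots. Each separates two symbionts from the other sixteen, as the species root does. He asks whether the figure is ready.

The telling detail is that all twelve single-copy trees match the species topology. Rooting them at the species tree's deepest split therefore requires no duplications, transfers or losses. That root costs zero, while any other needs at least one event.

Lopsided reconciliation roots deserve suspicion in families with abundant transfer, which shifts the optimum toward the leaves. Mistaken branches can also mislead the search. Those are the circumstances in which one would go beyond raising the transfer cost to 5 and favor minimal ancestor deviation rooting. These trees show no conflict for either cause to explain, and a higher transfer cost would return exactly the same answer. Their root balance of 2/16 simply reproduces that of the species tree.

He should confirm that the output lists zero events for each gene, keep the roots he has, and state the costs in the legend. The legend should also say that the rooting relies on the accepted species root. With that addition, the figure is ready, and its trees are consistent with vertical inheritance.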